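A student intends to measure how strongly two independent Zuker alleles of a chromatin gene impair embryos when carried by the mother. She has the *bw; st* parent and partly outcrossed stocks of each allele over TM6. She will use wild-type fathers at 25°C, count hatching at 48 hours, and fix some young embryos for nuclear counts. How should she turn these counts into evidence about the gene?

Let M, P and H be hatch rates for mutant, parental and heterozygous mothers. The deficit is either P − M or H − M, and these differ by H − P. With P near 0.5 and H above 0.8, as this parent can give, that is about 30 points. She must therefore measure both controls.

If they disagree, write each timed collection as a mixture. A fraction f has not completed cycle 1, and the rest follow a stage distribution G. For any later cycle k:

observed share at k = (1 − f) × G(k).

The best reading of the parent's losses is that they enter through f, with early arrest and absent fertilization both candidates. Dividing by 1 − f recovers G, and in this stock the controls then agree.

She should assign cycles as approximately 1 + log2(nuclei) through cycle 8, then report f and both the full and filtered comparisons. Filtering erases mutant effects on f and cannot apportion hatching loss. If both alleles trail both matching controls in G, she should treat a maternal effect as likely and test it by rescue.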